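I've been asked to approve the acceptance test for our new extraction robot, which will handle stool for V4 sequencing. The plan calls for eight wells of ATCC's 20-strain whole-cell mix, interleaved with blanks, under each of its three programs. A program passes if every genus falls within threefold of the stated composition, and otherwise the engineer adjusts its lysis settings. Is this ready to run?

The pass mark and the adjustments both hang on a single purchased material. I'd be assuming that any mismatch comes from the machine. If the material itself reads strangely, a sound procedure fails, and adjusting until it passes builds an opposite error into all later work.

For this mix, that is a real prospect. It can return Bacillus at more than 30% where about 6% is expected, with methods that work well on other samples. I wouldn't have guessed that from cell walls, and the cause hasn't been established. A fivefold excess would fail all three programs. The engineer might then weaken lysis in pursuit of the label, at the risk of losing tough organisms from every stool we process.

I'll send the plan back, since it can't separate a faulty program from a quirk of this product. Four of the eight wells should hold a whole-cell mock from a different supplier, such as Zymo's eight-bacterium one. I'll keep the blanks, add a matching DNA standard, and make sure that expected shares include 16S copy number. A program that fails both mocks while the others pass needs attention. If everything fails, we examine the shared steps. If all programs recover the second mock and severely distort ATCC's alike, we record that, judge the programs on the second mock, and leave the lysis settings alone.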